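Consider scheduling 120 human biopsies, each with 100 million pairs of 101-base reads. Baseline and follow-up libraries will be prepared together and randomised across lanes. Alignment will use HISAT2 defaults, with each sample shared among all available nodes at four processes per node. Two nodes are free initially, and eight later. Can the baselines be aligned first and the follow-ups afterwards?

A laboratory batch effect is the usual fear, but joint preparation and randomised lanes deal with that.

The schedule also changes the number of independent workers per sample. Where workers accumulate evidence privately and act on it, their number becomes an analysis setting.

Each HISAT2 process accumulates its own splice sites, so the relevant counts are 8 at baseline and 32 at follow-up. Finer splitting turns out to raise unique counts, probably because fewer alternative placements are discovered. The rise is less than proportional, but follow-ups could gain roughly 1%, which would be confounded with time.

Because chunking lets some multimappers count as unique, the schedule is acceptable only with fixed chunking. Give every sample the same few multithreaded processes, and use the extra nodes to run more samples at once. Before starting, align one representative biopsy unsplit and at the chosen count, and record the relative changes in unique reads and secondary alignments.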